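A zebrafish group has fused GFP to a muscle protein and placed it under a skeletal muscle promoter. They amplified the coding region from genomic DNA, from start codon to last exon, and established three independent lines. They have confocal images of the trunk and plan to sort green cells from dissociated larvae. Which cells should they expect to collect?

Start from how a cell becomes green. Transcription responds to every enhancer within reach, and introns can hold enhancers. The possible pattern is therefore the promoter's tissues plus any that the introns add. Reading the promoter alone omits the second term. In C. elegans, a germline-promoter transgene can likewise appear in intestine, possibly through intronic GATA-factor sites. How often this happens is unknown.

So list all retained native sequence and scan both intron strands for sites of tissue-defining factors. With total intron length L and match probability p per position, chance gives about 2Lp hits. Hits therefore only nominate tissues.

Next, measured brightness is tag plus autofluorescence. Image whole larvae, including long exposures, and subtract each tissue's mean intensity in age-matched untagged larvae imaged identically. A remainder that exceeds control variation, is specific to the GFP channel and recurs across lines is probably real.

Expect to collect muscle plus any tissue passing that test. If you need muscle alone, consider rebuilding from cDNA with synthetic introns, and image that version too.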